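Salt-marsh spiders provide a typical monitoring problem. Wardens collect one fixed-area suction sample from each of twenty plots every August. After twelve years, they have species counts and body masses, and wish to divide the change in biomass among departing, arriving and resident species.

Measure chance turnover inside each collection. Allocate its spiders randomly to two halves, partition each half against the other, and enter the results at a time gap of zero. Then partition matching halves across years, and examine how each component moves away from its zero-gap value. A baseline made by reshuffling pooled years would absorb genuine decline, whereas halves collected together cannot.

Evidence that artificial halves mimic field replicates is limited, and strong clumping can make them understate noise. Check them against duplicate field samples wherever possible.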